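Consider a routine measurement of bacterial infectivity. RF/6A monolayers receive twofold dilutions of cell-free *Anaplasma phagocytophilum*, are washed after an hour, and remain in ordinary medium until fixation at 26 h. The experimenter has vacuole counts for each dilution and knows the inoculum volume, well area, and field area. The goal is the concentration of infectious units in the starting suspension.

**1. Will these counts give the right concentration?**

No, they will probably give about a quarter of it. Vacuoles begin expelling bacteria around 18 h after infection. This removes primary vacuoles and starts secondary ones, breaking the match between vacuoles and incoming infectious units. The error is too uncertain to fix with a multiplier.

**2. What should be done differently?**

Run a new plate and give every well 105 µM chloramphenicol at 16 h, when vacuoles are countable but have not emptied. Exocytosis needs bacterial protein synthesis, which the drug inhibits. Leave it present until fixation at 24–26 h. Average vacuoles positive for DAPI and P44 across four 40× fields, using wells with under 50 per field. Infectious units/ml equals that average × (well area ÷ field area) × fold dilution ÷ inoculum volume in ml.

**3. How can you tell that it worked?**

Each dilution should halve the count. In parallel paraformaldehyde-fixed wells, vimentin-outlined vacuoles should be full, perinuclear, and negative for the late marker APH_0032. Empty, marker-positive vacuoles at the surface suggest that release escaped the block.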